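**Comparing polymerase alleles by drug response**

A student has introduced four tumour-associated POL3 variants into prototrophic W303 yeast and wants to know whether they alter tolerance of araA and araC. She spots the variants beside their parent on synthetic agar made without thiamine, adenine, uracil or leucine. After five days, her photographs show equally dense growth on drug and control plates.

Growth on such plates chiefly reflects the cell's failure to add the first phosphate to either drug. Entry is already adequate on this medium, so a foreign transporter is unnecessary. The student should integrate human adenosine kinase and human deoxycytidine kinase into each strain, since the latter alone may activate araA poorly. After confirming equal expression, she should repeat the spotting near 10–20 μM, adjusting until an engineered Pol δ proofreading mutant is inhibited and the engineered parent is spared. On rich medium, uptake would need checking afresh.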